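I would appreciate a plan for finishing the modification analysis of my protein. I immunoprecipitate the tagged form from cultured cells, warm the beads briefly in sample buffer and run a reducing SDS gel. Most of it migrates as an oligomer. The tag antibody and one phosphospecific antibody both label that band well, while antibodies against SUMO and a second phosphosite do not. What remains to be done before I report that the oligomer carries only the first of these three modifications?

The telling detail is that your protein is still oligomeric after SDS and reductant. Such an assembly can keep some epitopes covered even on a blot, presumably through residual structure. Your two working antibodies therefore cannot validate the two negatives. You need to convert the oligomer to monomers and probe those.

Repeat the immunoprecipitation with NEM to protect SUMO and with phosphatase inhibitors, then divide the washed beads equally. Prepare one share as before, to serve as the reference. Give the rest a prolonged incubation in reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. Try 5, 15, 30 and 60 minutes at 95°C, treating these as unvalidated starting points. If you see fragments or aggregates, lower the temperature and extend the time.

Blot for the tag and select the gentlest condition that converts nearly everything to monomer. This step matters most. The monomer must strengthen as the oligomer fades, or you may simply be losing protein.

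Next, run that sample alongside the reference and probe for the tag, SUMO and both phosphosites. Each attached SUMO should add roughly 15–20 kDa to the monomer's apparent size. A signal that emerges with dissociation and aligns with a tag band supports masking. If the reference already contains abundant modified monomer, isolate the oligomer before dissociating it. Verify SUMO with a SUMO protease or an acceptor-site mutant, bearing in mind that the mutant might not assemble.

Report a negative only if conversion succeeded and positive controls were detected. Evidence for masking is limited, so let your paired lanes decide whether it applies here. They will not tell you what fraction of subunits is modified, and the treatment is unsuitable for modifications sensitive to heat or reductant.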